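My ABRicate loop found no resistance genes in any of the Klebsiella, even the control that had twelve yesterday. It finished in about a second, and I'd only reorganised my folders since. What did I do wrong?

Most likely your loop still points to the old folder, so ABRicate never read the assemblies. One second is too fast for a batch of Klebsiella genomes, and a failed run can still leave empty or header-only reports.

Run abricate directly on the control, using its full path and yesterday's --db setting, with nothing redirected so you can see any errors. If the twelve genes return, the fault is in the loop. Then check these in order:

1. The path or file pattern no longer matches. Run ls on the exact pattern from the directory where you launch the loop. Switch to absolute paths, allow for new subfolders, and put double quotes around the filename variable in case a folder name now contains spaces.

2. The inputs are broken links or empty files. Running ls -lhL on them should show roughly 5 to 6 MB per uncompressed assembly. Recreate the links or restore the files if it doesn't.

3. The database moved. Check that abricate --list shows yours with a sensible sequence count. Correct any --datadir setting, and run abricate --setupdb if it needs reindexing. If you moved the conda installation itself, recreate the environment.

Send the rerun to a fresh output folder, and check yesterday's reports before relying on them, because the failed loop may have overwritten them.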